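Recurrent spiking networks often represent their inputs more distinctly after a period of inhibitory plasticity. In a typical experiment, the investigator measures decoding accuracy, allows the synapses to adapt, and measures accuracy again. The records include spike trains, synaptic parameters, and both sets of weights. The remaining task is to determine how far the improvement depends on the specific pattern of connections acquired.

The appropriate reference is an untrained random network with the trained network's excitation/inhibition balance. Shuffled weights are a poor substitute. Learning tailors inhibition to each neuron's drive, and scattering those tailored values can disrupt activity that ordinary random weights would support.

Calculate the balance g before and after training. For conductance synapses, multiply mean peak conductance, decay time, and absolute driving force at rest, then divide the inhibitory product by the excitatory one. Draw weights from the initial distribution, since the learned distribution would reproduce the shuffle's problem, and scale inhibition by g_trained/g_initial. Run this network with unchanged inputs and no plasticity. If its rates, irregularity, correlations, or leading principal component variances indicate a different regime, adjust g using those statistics.

Fit a separate readout to each frozen network. Held-out accuracies give the unexplained share, F = (trained − matched) / (trained − initial), which should be reported with intervals across seeds. Values near zero mean that suitable dynamics suffice for this task. Because ceiling accuracy can hide a structural benefit, repeat the comparison at greater difficulty.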